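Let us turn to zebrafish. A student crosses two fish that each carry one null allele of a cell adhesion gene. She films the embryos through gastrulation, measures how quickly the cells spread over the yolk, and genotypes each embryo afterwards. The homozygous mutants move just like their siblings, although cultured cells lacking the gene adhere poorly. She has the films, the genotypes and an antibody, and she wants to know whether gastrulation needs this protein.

Embryos like these develop from eggs stocked by a heterozygous mother. She can load them with normal RNA and protein, so an embryo may be genetically null for hours or days before it runs out of the product. Reading the films by genotype assumes a loss that may not have happened yet.

Our student should stain genotyped embryos before, during and after gastrulation with identical imaging settings. At each stage she calculates (mutant intensity − background) / (wild-type sibling intensity − background). A value near one means the supply is largely intact, and a value near zero means it is undetectable. She should expect the full defect only if most cells run out before the movement that needs the protein.

If protein persists, her films show only that this amount is compatible with gastrulation. To test the requirement, she needs embryos lacking it from the start, such as mutants from mothers whose germ cells are also null. Date the loss from the protein measurements, and make your prediction from that date.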